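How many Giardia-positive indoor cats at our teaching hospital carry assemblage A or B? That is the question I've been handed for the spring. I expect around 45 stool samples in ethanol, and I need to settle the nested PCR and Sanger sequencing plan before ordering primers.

The obvious plan is to sequence 18S and β-giardin and call it done when both say F. But such cats can show B at glutamate dehydrogenase (GDH), so I'd be undercounting. If, as seems likely, the assays lean towards different assemblages, merely repeating the first two would tend to miss it again. GDH fails for most cats, yet still adds B detections. I'll order primers for all three, run them on every sample, and write "none detected", never "absent", wherever the sequences show neither A nor B.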